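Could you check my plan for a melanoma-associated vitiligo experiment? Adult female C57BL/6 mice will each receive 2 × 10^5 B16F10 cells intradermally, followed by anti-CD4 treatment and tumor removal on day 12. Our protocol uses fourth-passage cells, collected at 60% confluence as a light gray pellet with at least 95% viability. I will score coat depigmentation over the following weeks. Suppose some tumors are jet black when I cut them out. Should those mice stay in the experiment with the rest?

The usual approach is to keep mice according to tumor size and ignore tumor color. Its only weakness is that it takes the injected culture on trust, and by surgery it is too late to replace a poor one. In at least one B16F10 stock given intradermally to C57BL/6 mice, cells that pellet black make smaller day 12 tumors than gray or white cells do. Those black pellets come from dishes at about 80–100% confluence, and a good viability count does not make them suitable.

Your cells will be collected at 60% and will be light gray, so that problem does not arise. The warning concerns the pellet before injection. B16F10 tumors commonly make plenty of melanin in the mouse, and a black tumor is no evidence that you injected the wrong cells. You can proceed as usual.

1. Grow and collect the cells as your protocol specifies, recording confluence, pellet color and viability.
2. Inject 2 × 10^5 viable cells intradermally into each mouse.
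3. Give anti-CD4 on your approved schedule, and monitor the animals against your welfare limits.
4. Measure each tumor on day 12. Expect a fairly wide spread, typically 5–15 mm in diameter.
5. Because your aim is to induce vitiligo, exclude mice outside that range. Very small and very large tumors are said to impair induction. Write this criterion down before you start.
6. Remove the tumors and provide your normal pain relief and postoperative care. You may note tumor color, but give it no part in deciding which animals continue.
7. Score depigmentation in all eligible mice. Only about 60–80% will depigment even with suitable cells, so allow for that when ordering animals.

There is no need for a new thaw or an extra control group. Keep every mouse that meets your size and health criteria, however black its tumor is.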